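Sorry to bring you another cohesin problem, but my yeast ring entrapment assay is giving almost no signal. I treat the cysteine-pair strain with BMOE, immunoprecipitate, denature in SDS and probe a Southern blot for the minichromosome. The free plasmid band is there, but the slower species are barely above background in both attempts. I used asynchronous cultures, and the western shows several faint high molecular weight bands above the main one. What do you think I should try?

I'd suspect incomplete ring cross-linking first, given those faint upper bands. DNA stays trapped in SDS only when all three interfaces are covalently closed, so modest losses at each leave very little signal.

1. Confirm that the strain has all six cysteines, or equivalent fusions, since a single pair cannot close the ring. Use fresh BMOE in dry DMSO at about 5 mM for six minutes on ice, on cells washed free of medium and reducing agents. Check the western against no-BMOE and five-cysteine controls to identify the full ring, using a 3 to 8% Tris-acetate gel.
2. Arrest with 15 µg/ml nocodazole for about two hours, checking for large buds. Asynchronous cultures include G1 cells with little intact Scc1, and only replicated minichromosomes give trapped dimers.
3. Protect the complexes, since one break in the DNA or protein ring releases the plasmid. Lyse spheroplasts gently with protease inhibitors, avoid vortexing, and denature in 1% SDS at 65°C for about four minutes.

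Run arrested and asynchronous samples together, and check the western before committing to the Southern. A weak full-ring band means you should test each cysteine pair separately. A clear one points to DNA recovery or transfer, so load more and depurinate before blotting. Trapped species are normally a minority, so expose for longer and, if possible, include a proven six-cysteine strain.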